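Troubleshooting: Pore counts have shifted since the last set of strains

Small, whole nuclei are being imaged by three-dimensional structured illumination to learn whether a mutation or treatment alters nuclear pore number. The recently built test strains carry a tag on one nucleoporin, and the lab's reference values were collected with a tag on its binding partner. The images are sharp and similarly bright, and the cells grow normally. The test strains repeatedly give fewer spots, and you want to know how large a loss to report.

**Possible cause:** The choice of nucleoporin changes the count, even between equally bright members of one subcomplex. The shortfall alone demonstrates neither pore loss nor a faulty tag. This effect is unexplained, and the evidence is confined to fission yeast and one pipeline, so measure it locally.

**Main fix**

1. Use one nucleoporin and one fluorophore throughout the comparison. Avoid basket proteins that are missing from many pores. Measure a fresh wild-type baseline for the new tag in independent replicates, imaging the old reference strain beside it.
2. Run a control with that tag in every experiment, and select cells at the same cycle stage.

**Reanalysis**

3. Take the brightest voxel, blank a surrounding spheroid, and repeat. Begin with a width of 320 nm, a depth of 625 nm and a cutoff at 25% of each nucleus's peak. Lock the settings after visual review.
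4. Fit a convex hull, removing at most 10% of points if that puts a greater share on its surface. Divide count by hull area. Distrust this density in lobed nuclei.
5. Express each density relative to the mean of its same-tag, same-experiment control. Report these ratios across replicates. If they center on 1, the original shortfall gives no grounds for claiming pore loss.

**Further checks**

6. For absolute estimates, divide counts by the recovery from simulated nuclei with realistic blur and noise. Merging hides about 10–30% of randomly placed pores at 4–7 per square micrometer, and more when they are denser or clustered. Still specify the marker, since its offset remains.
7. Divide total nuclear fluorescence from unreconstructed images, minus background, by surface area. An unchanged value with fewer spots may mean clustering.
8. To see whether the two tags mark the same pores, combine them in different colors in one strain and pair spots within 250 nm.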